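A physiologist adjusting osmolarity around an isolated lymph vessel would naturally assume that sorbitol just makes up the numbers. Yet exchanging glucose for sorbitol slows the vessel's contractions even at unchanged osmolarity, possibly because the tissue metabolises it.

Enzymologists place similar trust in phosphate buffer. But with some copper enzymes that cut polysaccharides, it slows activation and shortens working life, so less product accumulates. In both cases, something plentiful, included only to set conditions, joins in.

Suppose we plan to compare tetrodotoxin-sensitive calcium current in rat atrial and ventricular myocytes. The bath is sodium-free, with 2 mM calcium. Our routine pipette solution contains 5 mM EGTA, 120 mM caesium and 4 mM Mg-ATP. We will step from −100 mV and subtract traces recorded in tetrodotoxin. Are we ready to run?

We too have an abundant helper that we never vary, and abundance turns a feeble side effect into a large one. Caesium, there to block potassium channels, is our sorbitol or phosphate, although it interferes by carrying current. It leaks outward through the sodium channels admitting calcium. Tetrodotoxin stops both flows, so subtraction leaves their sum, and calcium entry reads low.

In mouse ventricular apex, this hides the inward current completely. In rat, we should suspect it and check first. Fill pipettes with 150 mM impermeant N-methyl-D-glucamine, 4 mM Mg-ATP and 5 mM EGTA, brought to pH 7.3 with HCl. If caesium masks the current, this should reveal more. Then compare both chambers using that caesium-free solution.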